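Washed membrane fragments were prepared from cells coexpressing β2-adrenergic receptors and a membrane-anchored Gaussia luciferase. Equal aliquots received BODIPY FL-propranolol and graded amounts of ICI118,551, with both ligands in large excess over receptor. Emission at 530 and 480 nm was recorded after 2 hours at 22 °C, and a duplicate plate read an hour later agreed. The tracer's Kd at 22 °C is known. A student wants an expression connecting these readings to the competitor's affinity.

Start with the source of the light. After subtraction of the ratio at saturating competitor, the 530/480 ratio is approximately B = cRf, where c is a constant, R is accessible receptor density, and f is the fraction carrying tracer.

In intact cells, R can change during incubation even with endocytosis blocked. That may explain why low ICI118,551 concentrations raise their signal at room temperature, a problem avoided on ice. These wells contain washed fragments, which have no working route for delivering additional receptor. R is therefore constant, and the 22 °C readings can be analyzed as usual.

For tracer T and competitor C, mass action gives

f = (T/Kd)/(1 + T/Kd + C/Ki).

Normalizing to the competitor-free value B0 cancels cR, leaving

B/B0 = 1/(1 + C/IC50), where IC50 = Ki(1 + T/Kd).

Fit that one-site curve and calculate Ki = IC50/(1 + T/Kd). Ligand excess justifies using added concentrations as free concentrations, and agreement between the two reading times supports equilibrium. Report the result as the affinity in membranes at 22 °C.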